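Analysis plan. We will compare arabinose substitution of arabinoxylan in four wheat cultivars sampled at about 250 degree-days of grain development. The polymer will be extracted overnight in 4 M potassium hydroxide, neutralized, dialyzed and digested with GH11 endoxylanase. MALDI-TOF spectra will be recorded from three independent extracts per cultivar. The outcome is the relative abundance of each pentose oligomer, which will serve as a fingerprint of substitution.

The choice of digest depends on whether the substrate still carries its esters. In sections of young wheat grain, xylanase releases abundant acetylated oligomers, and the M+2 isotopes of those at m/z 743 and 875 coincide with the weak peaks assigned to feruloylated oligomers at 745 and 877. A search for ferulate in such tissue calls for adding acetylxylan esterase and comparing the result with a xylanase-only digest.

Our polymer will have spent a night in strong alkali, which removes both acetyl and feruloyl esters while leaving arabinose attached to the backbone. An esterase would have nothing to act on, and our outcome depends on neither ester.

We will therefore integrate the monoisotopic sodium adducts of the pentose series, spaced 132 Da apart, and express each as a fraction of the series total. Because arabinose and xylose have the same mass, we will read these profiles as indirect fingerprints of how branching restricts cleavage. Cultivars will be compared with the extract as the unit of replication, and all samples will be digested with xylanase alone.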